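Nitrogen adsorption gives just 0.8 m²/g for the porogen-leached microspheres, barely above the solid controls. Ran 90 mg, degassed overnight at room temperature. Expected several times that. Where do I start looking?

Start with whether 0.8 m²/g is actually wrong, because micron-sized pores add surprisingly little area. At a polymer density of about 1.25 g/cm³, particles with 50% porosity and 4 µm cylindrical pores give just 0.8 m²/g. Your run also had only about 0.07 m² in the tube, too little for reliable nitrogen measurement on many instruments. Solid 50 µm spheres should give about 0.1 m²/g, so similar readings may mean both are near the measurement floor.

I would check in this order:

• Look at the raw isotherm. A noisy BET plot or negative C constant means the number is unreliable. Run an empty tube, then repeat with 0.5–1 g and a filler rod. If material is scarce, krypton adsorption suits these small areas much better.

• Image surfaces and cut sections by low-voltage SEM, which is the quickest way to separate the structural causes. Large, connected pores suggest the area really is low. Isolated cavities or a porous core under a smooth skin mean the gas cannot get in, so try more porogen or a brief surface etch.

• Check that the porogen came out, using mass loss, NMR or FTIR. If it remains, leach longer with several changes of liquid. If the interior is solid and the porogen is gone, it probably escaped before hardening, so speed up solidification. For single-emulsion PLGA/PVP in dichloromethane, pores can vanish once the oil reaches about 3% of the bath volume, so try 1–2%, with finer pores at the low end, and check by SEM since the limits may vary with formulation.

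• Compare material from before and after drying. Air drying or residual solvent can collapse fine pores, in which case harden longer and freeze-dry. Your room-temperature degas is sensible, and I would avoid heating a polymer with a low glass transition.

If SEM shows the open, micron-scale structure you wanted, use mercury intrusion or micro-CT to characterize it, since nitrogen cannot size pores that large. With mercury, allow for filling between particles and compression of the polymer.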